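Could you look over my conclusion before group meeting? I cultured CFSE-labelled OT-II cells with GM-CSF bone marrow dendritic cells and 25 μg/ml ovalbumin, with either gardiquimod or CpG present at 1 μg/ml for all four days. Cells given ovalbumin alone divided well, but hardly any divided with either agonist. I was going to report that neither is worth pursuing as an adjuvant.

Rejecting both would mistake suppression for failed stimulation. These agonists make your dendritic cells release nitric oxide and prostaglandin E2 (PGE2), so inhibiting nitric oxide synthase alone will barely help. Cyclooxygenase needs blocking too.

Repeat with solvent, 40 μM L-NMMA, 10 μM indomethacin, and both drugs from setup, normalising to ovalbumin alone within each arm. Measure nitrite and PGE2 as well.

Do not simply choose the best rescued response. The agonist with less suppression and lower mediators without drugs may work better in vivo. That link is tentative, so check expansion in mice around day eleven.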